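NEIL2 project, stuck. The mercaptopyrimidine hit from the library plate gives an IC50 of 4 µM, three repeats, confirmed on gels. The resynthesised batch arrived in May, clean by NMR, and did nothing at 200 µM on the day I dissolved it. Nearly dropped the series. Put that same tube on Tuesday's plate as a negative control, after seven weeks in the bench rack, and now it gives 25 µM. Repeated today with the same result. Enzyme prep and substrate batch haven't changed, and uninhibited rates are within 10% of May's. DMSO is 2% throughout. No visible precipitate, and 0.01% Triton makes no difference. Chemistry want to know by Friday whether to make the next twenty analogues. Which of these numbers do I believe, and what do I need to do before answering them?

Believe the fresh result: the compound as drawn is inactive at 200 µM. The other numbers are probably real measurements of something that forms on storage, most likely the disulfide, since mercaptopyrimidines oxidise in DMSO and air. The older library stock would simply contain more. A disulfide could modify NEIL2's cysteines and eject zinc from its finger. Another breakdown product is the next possibility, while a library contaminant alone would not explain your clean batch gaining activity.

Before Friday, I would do the following:

1. Run LC-MS on the library sample, the aged tube and freshly dissolved solid. Look for a species at twice the parent mass minus two, with abundance tracking potency. A symmetrical disulfide is easy to miss by NMR.
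2. Assay all three side by side, with and without pretreating a diluted aliquot with excess neutral TCEP for 30 minutes. Aim for about 1 mM in the assay and include matched controls. Loss of inhibition strongly supports the disulfide. If you only have time for one experiment, do this one.
3. Ask chemistry to oxidise a few milligrams with iodine and purify the disulfide thoroughly. It should be at least as potent as the library sample.
4. If time allows, look for zinc release with PAR in buffer free of EDTA and reductant, or for adducts by intact protein MS. Counterscreen an unrelated zinc finger protein or cysteine enzyme.

If inhibition survives TCEP or there is no dimer, fractionate the aged stock by HPLC and assay the fractions. Freeze aliquots of that tube now, as it is your best evidence.

Tell chemistry to hold the twenty analogues, because their potencies could just reflect how readily each oxidises. If the disulfide is confirmed, I would drop the series unless it shows real selectivity and survives millimolar glutathione, as cells are likely to reduce it.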